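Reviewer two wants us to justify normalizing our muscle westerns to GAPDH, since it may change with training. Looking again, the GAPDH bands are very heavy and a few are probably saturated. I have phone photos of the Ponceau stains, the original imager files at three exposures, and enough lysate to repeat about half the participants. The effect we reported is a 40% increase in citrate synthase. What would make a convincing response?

I'd concede the point and renormalize to total protein. Saturated GAPDH can't correct for loading or show that it is stable with training.

1. Check the raw files for saturated pixels, and quantify citrate synthase from an unsaturated exposure. Do the same for GAPDH if possible, remembering that heavy bands can plateau without saturating the detector.
2. Quantify whole Ponceau lanes from the original photos, using the green channel and local background subtraction. Evenly lit photos can serve, but disclose the method and treat shadowed ones as qualitative.
3. Run a pooled lysate dilution series, roughly 2.5–30 µg, to find a load where both signals are linear.
4. Repeat the available participants at that load, with each person's samples adjacent and properly imaged total protein. Explain that remaining lysate determined the subset, and compare it with the same people's original results.
5. Report the effect and confidence interval with each normalization and without any, plus GAPDH relative to total protein before and after training.

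If the lysis buffer was nondenaturing, reserve a little for a citrate synthase activity assay, which gives independent support and is your best fallback if the photos are unusable.

A 40% increase is plausible with endurance training, but report whatever the reanalysis gives. Your reply could begin, "We agree that GAPDH may respond to training and have reanalyzed the data using total protein," with uncropped blots in the supplement.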